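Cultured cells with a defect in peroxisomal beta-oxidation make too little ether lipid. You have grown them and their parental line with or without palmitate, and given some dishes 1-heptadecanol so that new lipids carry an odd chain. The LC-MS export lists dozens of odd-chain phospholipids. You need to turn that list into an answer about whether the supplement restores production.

**Likely trouble.** Ether phosphatidylethanolamine (PE) and ether phosphatidylcholine (PC) respond differently to palmitate. The mutant's ether PE can recover almost fully while its ether PC stays flat. In wild type, labeled ether PC drops markedly and PE only slightly. PC alone therefore misses the rescue, and a total both dilutes the recovery and lowers the reference. Keep the classes apart.

**Procedure.**

1. Label for 24 hours with 40 µM heptadecanol, with matched vehicle controls for every condition.
2. Make PE(O-39:7) the primary readout, and report PC(O-37:4) separately.
3. Confirm that both are abundant and rise with labeling time. Otherwise, choose among O-37:4, O-37:5, O-39:6 and O-39:7. Exclude odd-chain diacyl lipids, which form without peroxisomes.
4. Calculate abundance as (marker area / class standard area) × standard amount / mg protein, using PE(14:0/14:0) or PC(14:0/14:0). Report arbitrary units.
5. Subtract abundance without heptadecanol from abundance with it to obtain synthesis.
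6. Judge rescue by the rise in the mutant's own PE value, then compare its level with both untreated and supplemented wild type.

**If the answer looks doubtful.** Other labeled ether PE species should follow the marker. If palmitoyl diacyl PC rises while other PC species fall, suspect altered PC composition before pathway inhibition. AGPS or PEX1 knockouts should show almost no synthesis, and cells lacking all peroxisomal ABCD transporters should not be rescued. Avoid FAR1 knockouts as negative controls, because heptadecanol bypasses that enzyme. To test the endoplasmic reticulum steps, substitute 20 µM batyl alcohol and measure PE(O-40:7) and PC(O-40:6).

**Limits.** Evidence for the divergence is confined to HeLa cells at one dose and time, so inspect both classes in your system. The assay reports net incorporation and cannot reveal defective fatty alcohol supply.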